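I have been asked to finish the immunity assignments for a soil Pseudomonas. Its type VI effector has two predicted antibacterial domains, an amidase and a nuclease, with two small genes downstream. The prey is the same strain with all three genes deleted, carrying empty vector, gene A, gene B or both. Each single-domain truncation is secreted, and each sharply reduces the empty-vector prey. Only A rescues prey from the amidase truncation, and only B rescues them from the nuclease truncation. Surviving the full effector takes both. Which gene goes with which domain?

Before I write this up, is there anything these prey could be hiding? A producer's own species can withstand a delivered, functional domain even with its immunity gene deleted. That domain then looks inactive, and its immunity gene looks unnecessary. If one truncation had failed to kill, I would repeat the mapping in a susceptible second species, using an attacker stripped of its other antibacterial effectors so that their killing did not mask the answer.

Here, though, each truncation kills the unprotected kin. The prey are susceptible to both domains, so both candidate genes have had a fair chance to show protection. A second species is unnecessary for this map.

I will do the ordinary analysis, comparing log-transformed prey counts across replicates against the empty-vector and secretion-deficient attackers. A pair is assigned when one gene, but not the other, protects against a truncation. That puts A with the amidase and B with the nuclease, and the need for both against the full effector agrees. I can report those two pairs.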